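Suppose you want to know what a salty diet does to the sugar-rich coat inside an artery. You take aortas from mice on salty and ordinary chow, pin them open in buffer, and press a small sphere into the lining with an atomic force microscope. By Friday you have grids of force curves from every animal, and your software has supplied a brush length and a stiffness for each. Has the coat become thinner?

Think of a lawn. It can lose grass by being mown or by developing bald spots, and average height cannot tell you which happened. Excised endothelium has bald spots, and your software even gives them a height. Bare cells often stiffen as you push, which the brush model reads as a short coat on a stiff cell. Pool everything, even with medians, and spreading baldness looks like thinning.

So sort first. Plot log length against the log of the modulus fitted near maximum load, and fit a two-component Gaussian mixture. The long, soft cloud is covered. The short, stiff cloud is bare, so throw away its lengths and take its modulus from a fit near contact.

Now give me two numbers per mouse: the fraction of sites covered, and the geometric mean length at those sites alone. Only the second answers whether the coat thinned.

The algorithm always returns two groups, so check that the clouds are distinct and the labels form patches. These labels have not been verified by staining, and "bare" only means that we felt no brush.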